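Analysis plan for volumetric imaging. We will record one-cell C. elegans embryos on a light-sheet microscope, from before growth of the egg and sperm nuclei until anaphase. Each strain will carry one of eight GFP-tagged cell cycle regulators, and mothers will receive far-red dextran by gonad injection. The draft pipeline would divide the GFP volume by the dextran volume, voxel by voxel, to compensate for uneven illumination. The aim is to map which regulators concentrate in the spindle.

Maps from the draft pipeline would understate spindle enrichment and could show an evenly spread protein as depleted. In early C. elegans embryos, dextran accumulates in the spindle region following nuclear envelope breakdown (NEBD). Voxelwise division would treat this as extra illumination and dim the protein accordingly.

**Primary measure.** We will normalize each regulator to its own early signal.

1. Volumes will be background-subtracted and corrected for photobleaching. Illumination will be calibrated independently of the dextran.
2. The baseline, B, will be the mean of three circles measuring 13.6 µm across, placed near spindle depth before the nuclei grow.
3. Mean spindle intensity, S(t), will be measured at each time, with bright centrosomes removed by masks measuring 4.09 µm across.
4. Enrichment will be reported as S(t)/B.

**Protein control.** Embryos expressing unfused GFP will be imaged with identical settings. Their maximum spindle-to-cytoplasm ratio within 2–3.5 minutes after NEBD will be compared with each regulator's ratio at peak intensity.

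**Conditions for ratio maps.** Any proposed tracer will be diluted in 1× phosphate-buffered saline and injected into the gonads of the unfused GFP strain. Following a minimum of three hours at 22 °C, a few embryos will be recorded through NEBD on the light-sheet instrument. We will compare both spindle-to-cytoplasm ratios approximately two to four minutes later, after GFP's initial nuclear excess has dispersed.

A tracer passes by settling near one together with GFP. Clearly higher values would suppress enrichment and clearly lower values would overstate it, so both fail. A shared elevation above one will prompt an investigation of optics and accessible volume before interpretation. Far-red polyethylene glycol will be tried first, under these same criteria, since its equivalence to a passive protein is unconfirmed.

We will classify all eight regulators from S(t)/B and the GFP comparison, and produce ratio maps only with a tracer that passes.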